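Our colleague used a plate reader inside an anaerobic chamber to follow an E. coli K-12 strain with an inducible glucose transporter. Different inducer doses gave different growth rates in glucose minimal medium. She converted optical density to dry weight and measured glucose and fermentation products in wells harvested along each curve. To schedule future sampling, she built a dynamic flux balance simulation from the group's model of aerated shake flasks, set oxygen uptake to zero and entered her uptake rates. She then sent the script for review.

The script needs one major change: replace the ATP maintenance inherited from the shake flasks.

At every time step, it charges J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs. Fitted J absorbs any ATP the model cannot otherwise account for, probably including some from overestimated respiratory efficiency. It is about 70 mmol/gDW/h in fast aerobic growth, but about 20 anaerobically and nearly flat. Expect the old values to underpredict the fastest wells by roughly a third to a half and send too much carbon into products.

The plate data allow a refit.

1. Calculate specific growth, glucose uptake and secretion rates during exponential growth at each dose. Set aside acetate, ethanol and formate.
2. With oxygen closed, fix growth and succinate secretion at their measured values. Use measured biomass composition if available.
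3. For each dose, adjust J until minimum glucose uptake equals the measured uptake.
4. Fit both slope and intercept of J against μ, allowing a slope near zero. Shrinking the aerobic line would preserve the wrong shape.
5. Make the intercept the maintenance reaction's lower bound and put the slope in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, keeping the ATP used as a building block.

Then predict the three reserved rates. Also compare fermentative ATP production with precursor synthesis costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests that maintenance is still inflated. These checks matter because laboratories have not all found the same pattern.

The new line applies to growth limited by glucose uptake. Slowing the cells with a translation inhibitor, changing the sugar or supplying nitrate would require another fit.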